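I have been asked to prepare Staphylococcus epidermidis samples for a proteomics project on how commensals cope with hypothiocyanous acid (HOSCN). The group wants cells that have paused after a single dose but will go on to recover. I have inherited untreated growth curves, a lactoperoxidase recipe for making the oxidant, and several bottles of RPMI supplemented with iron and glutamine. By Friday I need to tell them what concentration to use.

What catches my eye is the pairing of RPMI with an enzymatically made stock. Such stocks are dilute, so if the cells need a high dose, I may be unable to deliver it.

RPMI sounds sensible because it has little reduced thiol to quench HOSCN. Yet S. aureus COL is more sensitive in LB. There, about 135–250 µM produces a recoverable pause of one to two hours, while even 250 µM does little in supplemented RPMI. The cause is unknown, and the evidence covers only that strain. For S. epidermidis, I will start in LB and check the ranking myself.

1. I will make fresh HOSCN, filter out the lactoperoxidase, and measure bleaching of 2-nitro-5-thiobenzoate. In a 1 cm cuvette, molarity is ΔA412 × dilution factor / (2 × 14,150).
2. I will grow three independent LB cultures to an OD540 of 0.5 and split them. That density must stay fixed, since cells detoxify the oxidant.
3. The portions will receive 0, 95, 135, 175, or 250 µM, with buffer equalizing the volumes so that dilution cannot pass for inhibition.
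4. RPMI cultures at the same density will receive buffer or the top dose from the same batch. A pause only in LB points to the medium. If neither pauses, I will check the stock before calling this species tolerant.
5. I will read OD for about four hours and choose a dose whose delay clearly outlasts the harvest time. The COL condition of 175 µM for 30 minutes is only a first guess here.
6. I will plate before dosing and at harvest to confirm that viable counts have not dropped, because regrowing survivors can look like a recovering population.

Friday's answer must give the medium and density along with the concentration, since changing either means titrating again.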